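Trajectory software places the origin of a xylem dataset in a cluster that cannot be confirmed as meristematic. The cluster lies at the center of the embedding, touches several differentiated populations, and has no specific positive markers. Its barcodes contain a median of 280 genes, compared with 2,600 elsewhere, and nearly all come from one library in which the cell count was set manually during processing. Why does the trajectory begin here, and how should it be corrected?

The cluster is almost certainly made of empty droplets or debris, admitted when the forced cell count pushed the cutoff too low. Ambient RNA is a mixture from many cell types, so these barcodes resemble an average cell and connect to several populations. Trajectory software can mistake that for an undifferentiated state.

1. Locate the barcodes on that library's barcode rank plot. Empty droplets will lie at or below the knee, and their pooled expression will closely match that of barcodes with fewer than about 100 UMIs. High organellar or stress transcripts would suggest damaged protoplasts, which should also go.

2. Reprocess with automatic cell calling, or run EmptyDrops on the raw matrix at an FDR of 0.001. If the cluster persists, set a minimum at the valley in the gene count distribution, probably between 500 and 1,000, checking that late xylem cells with specific markers survive.

3. Apply SoupX or CellBender if the remaining cells show markers from unrelated types.

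4. Recompute variable genes, principal components, neighbors, clusters and the trajectory, since the false cluster shaped all of them.

5. Identify the endpoints, then set the root manually in cambial cells, and confirm that expansion, secondary wall and cell death genes follow in order. PXY and WOX4 mark cambium, but in debarked woody stems they can peak in rays, an endpoint. This may not hold everywhere, so check the candidate root for photosynthesis genes, which suggest rays, and ideally against microdissected ray, vessel and fiber transcriptomes.

If no cambial cells remain, they may have come away with the bark. Root the trajectory in the earliest expanding xylem and analyze disconnected lineages separately.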